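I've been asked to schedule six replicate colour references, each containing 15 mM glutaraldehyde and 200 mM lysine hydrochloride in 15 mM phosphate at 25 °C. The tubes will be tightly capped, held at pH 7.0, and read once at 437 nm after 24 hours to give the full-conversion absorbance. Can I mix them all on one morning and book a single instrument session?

Evaporation would be the first concern, but the tubes are capped. The big excess makes me pause, since pushing a reaction harder can bring in something that holds it back. Lysine hydrochloride at 200 mM colours more slowly than at 50 mM, probably because of its salt.

That matters only when the result depends on speed, as in a brief quench. My reading comes at 24 hours, and under exactly these conditions everything from 100 to 200 mM has reached the same endpoint by then.

One session will do. I'll keep 200 mM, mix all six together, book the spectrophotometer for the same hour next morning, and average the baseline-corrected readings as the full-conversion value.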